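Grow bacteria from a ground-up lymph node, and you might hastily say that they had entered its immune tissue. But you also ground up the capsule and attached vessels, where bacteria lodge. Locating them takes stained sections.

Or take reporter-positive cells in an epithelial culture. A flattened image puts them in the sheet, although side views may show them perched above it. Both measurements merge a place with its surroundings.

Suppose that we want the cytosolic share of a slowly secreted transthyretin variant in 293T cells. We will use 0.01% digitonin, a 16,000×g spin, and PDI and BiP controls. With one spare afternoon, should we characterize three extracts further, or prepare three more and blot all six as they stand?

We too are reading location from a pooled sample, and repetition only makes a pooled error more precise. Our capsule, or our perched cells, are the transport vesicles, whose cargo would exaggerate escape from the ER. We can resolve them with a centrifuge where the others needed a microscope.

Take the first option. Vesicles stay in a 16,000×g supernatant even when PDI and BiP don't, so six blots would still give an upper bound on free protein extracted. Spin at 100,000×g for 30 minutes, verify loss of the vesicle marker ERGIC-53, and test the supernatants with detergent-free trypsin, including a Triton control for digestibility. Then divide the final supernatant signal by itself plus both pellets, in equal cell equivalents.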